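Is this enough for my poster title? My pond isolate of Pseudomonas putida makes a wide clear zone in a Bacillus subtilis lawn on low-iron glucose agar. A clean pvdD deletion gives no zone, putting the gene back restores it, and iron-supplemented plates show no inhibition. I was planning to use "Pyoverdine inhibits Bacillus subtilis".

Not yet. Losing pyoverdine synthesis can also eliminate a different antimicrobial. Complementation would restore both, and iron represses the same pathway, so neither control tells them apart.

Purify the pyoverdine, verify it by HPLC, and see whether the amount your isolate makes reproduces that wide zone on identical lawns and agar. Include solvent and iron-loaded controls. Also measure production and activity across other low-iron media and mutants, comparing extracts on one agar. Inactive samples rich in pyoverdine argue that it isn't enough. Until then, use "Inhibition of Bacillus subtilis requires pvdD and low iron".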